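Subsampling makes large neural datasets small enough to analyse for shape. With grid cells, which track an animal's position, the shape sought is a torus. Selecting high-activity time points reveals it in recordings, whereas random selection reveals it in non-oscillating simulations. Either rule alone can make a real torus seem absent. In general, a procedure that serves one kind of sample may obscure another.

Apply this idea to the following exercise.

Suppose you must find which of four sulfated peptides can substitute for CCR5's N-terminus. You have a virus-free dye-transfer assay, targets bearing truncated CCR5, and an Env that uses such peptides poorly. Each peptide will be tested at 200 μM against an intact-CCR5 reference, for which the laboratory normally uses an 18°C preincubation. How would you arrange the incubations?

The solution starts from the fact that test and reference differ in kind, so conditions tailored to the reference may suppress the test. Preincubation is the counterpart of the selection rule, and rescue is the torus that could be missed. Copying the laboratory's routine risks discarding useful peptides as inactive.

The remedy rests on knowledge of this receptor. Truncated CCR5 engages poorly at 18°C. Its engagement also appears to take hours and to require bound peptide, so time spent without peptide is lost.

Add each peptide when effectors and targets are combined. Hold for two hours at the warmest temperature that prevents fusion, expecting about 27°C and checking with each peptide. Hold the reference at 18°C. Transfer all wells to 37°C for two hours without removing the peptides, then score fusion, subtracting that of truncated targets given no peptide.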